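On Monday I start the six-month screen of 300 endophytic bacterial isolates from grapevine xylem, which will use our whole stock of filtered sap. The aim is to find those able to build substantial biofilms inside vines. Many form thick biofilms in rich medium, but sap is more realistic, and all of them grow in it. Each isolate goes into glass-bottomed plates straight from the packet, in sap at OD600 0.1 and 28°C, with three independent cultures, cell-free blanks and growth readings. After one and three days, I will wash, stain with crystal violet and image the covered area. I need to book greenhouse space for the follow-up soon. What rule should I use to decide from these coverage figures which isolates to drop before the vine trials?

A cutoff is useful only if isolates that cover little glass also build little biofilm in a vine, so consider what else could produce a low figure. Failure to grow is unlikely, since all grow in sap and you have growth readings. Your blanks cover stained sap deposits, and the replicates and two time points give reasonable protection against erratic or transient attachment.

The surface is harder to dismiss. Sap makes the liquid realistic, but vessels offer cellulose, lignin, pectin and pits in which cells lodge, while your plates offer smooth, bare glass. Glass and most bacteria are negatively charged. Xylem sap is generally dilute, so it screens that repulsion less than rich medium does, and supplies far less organic material to coat the surface. Switching to sap may therefore remove the foothold along with the nutrients. An isolate could form substantial aggregates, or adhere well to vessel walls, and still leave nothing after your wash.

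Calcium and polymers in the sap might restore some attachment, but nothing you describe shows that they do. Nor would ranking solve it, because isolates differ in charge and adhesins, so the loss need not be uniform. Your replicates would reproduce the error faithfully. I think there is a substantial risk of a mostly blank screen, or one that selects for sticking to glass, and you would have no sap left to repeat it.

Use Monday to start a small comparison instead. Take about a dozen varied isolates, including strong rich-medium biofilm formers, and grow them in sap on bare glass, cellulose-coated glass and sterile grapevine xylem slices. Image before and after washing, using a fluorescent cell stain because crystal violet also colors plant material. If either plate surface ranks the isolates as the xylem does, use it for the screen. Otherwise, screen on the slices.

I would drop no isolate for low coverage on unvalidated glass. Book the greenhouse for the number you can afford to test, and fill those places with the best performers on the surface that passes this comparison.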